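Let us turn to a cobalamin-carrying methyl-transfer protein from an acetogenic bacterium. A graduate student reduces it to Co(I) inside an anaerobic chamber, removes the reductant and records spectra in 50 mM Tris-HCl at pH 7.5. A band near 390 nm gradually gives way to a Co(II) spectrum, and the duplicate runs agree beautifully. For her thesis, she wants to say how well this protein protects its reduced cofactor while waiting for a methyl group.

What has she measured so far? She has measured how long Co(I) lasts in this protein in Tris. Her duplicates cannot separate those two influences, because both runs contained both. And we have a reason to care. In the photoreceptor CarH, bound Co(I) goes to Co(II) faster in Tris than in phosphate. That evidence is narrow, and we don't know whether the cause is Tris itself, an impurity or a change in the protein. She must find out whether her protein behaves similarly.

First, and most importantly, she prepares it in phosphate. A sensible starting point is 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, with a complete exchange so that no appreciable Tris comes along. If phosphate precipitates a metal she needs, she screens other buffers.

Second, she runs Tris beside it with the same pH, ionic strength, temperature, degassing and light exposure. She also reduces both samples and removes the reductant identically, since leftover reductant could regenerate Co(I).

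Third, she follows Co(I) near 388 nm and Co(II) near 475 nm, checking the peak positions for her protein. If the decay is exponential, she fits A(t) = A∞ + ΔA·exp(−kt) and calculates the half-life as ln(2)/k.

Fourth, if the two rates differ, she titrates Tris into the phosphate sample. When more Tris means faster decay, she has implicated that ingredient.

Fifth, she freezes aliquots along the way for EPR, where silent Co(I) should give way to a growing Co(II) signal. You may be wondering about oxygen. Co(II) that lingers, with no superoxo signal or Co(III) band, speaks against a serious leak, though it cannot rule out traces.

Finally, she writes the buffer, its concentration, the pH and the temperature next to every half-life. Even her longest value tells her only that the protein can protect Co(I) at least that well.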